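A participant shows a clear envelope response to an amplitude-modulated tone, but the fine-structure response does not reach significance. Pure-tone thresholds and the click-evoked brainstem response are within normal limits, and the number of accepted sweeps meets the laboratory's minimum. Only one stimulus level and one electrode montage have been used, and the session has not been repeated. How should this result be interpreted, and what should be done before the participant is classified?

Record this as "fine-structure response not detected under these conditions" and leave the participant unclassified for now. The likeliest explanation is a small, normal response below the noise floor. The envelope response shows that the sound was delivered and the recording worked, and the other tests are reassuring, although they do not directly measure fine-structure coding.

Start with the existing data. Confirm that the polarities were subtracted, with equal sweeps in each, because adding them cancels the fine structure. Test both sidebands (carrier ± modulation frequency) as well as the carrier, since a healthy listener occasionally has a detectable response only at a sideband. Skip any on a mains harmonic, and exclude the sidebands from the noise estimate. Count a response if any passes at 0.05 divided by the number tested, report which did, and apply the same rule to everyone. Then compare residual noise with the response amplitudes of other participants. If a typical small response would have been missed, the recording is inconclusive despite meeting the sweep minimum. Check the carrier frequency too, as the response weakens towards 1,000 Hz and is normally hard to record above about 1,500 Hz.

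Next, repeat the original condition on another day with a reseated insert and at least twice the sweeps, which lowers noise by about 30%. Record vertex to nape and earlobe to earlobe together if possible, because the horizontal montage favours more peripheral generators and may reveal what the vertical one misses. Add a level about 10 dB higher, up to roughly 80 dB SPL. If there is still nothing, try plain tones at two or three frequencies between 250 and 500 Hz, since generators can cancel at the scalp at particular frequencies. Include a tube-clamped run, because stimulus artefact also survives subtraction.

A reproducible response at the carrier or a sideband that disappears with clamping and has a neural delay of several milliseconds, unlike the cochlear microphonic, shows that phase locking is present. Classify it as absent only if repeated quiet recordings fail under conditions where comparable listeners reliably respond. Even then, the finding alone is not a diagnosis, and referral is mainly warranted if there are symptoms such as difficulty hearing speech in noise.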